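One strong DNA nick and one moderate nick, flanking a run of repeated yeast genes, can add more copies than two strong nicks. Possibly, breaking both ends at once frustrates repair. The general point is that strengthening an input can carry a process beyond its most productive setting.

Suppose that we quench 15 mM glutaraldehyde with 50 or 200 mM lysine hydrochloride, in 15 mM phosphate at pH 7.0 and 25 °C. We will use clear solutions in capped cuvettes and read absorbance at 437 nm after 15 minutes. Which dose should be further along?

Again an input is being raised steeply, so the larger dose may have passed the peak.

- Two strong nicks resemble 200 mM.
- The unequal pair resembles 50 mM.
- Copies gained per generation resemble colour gained per minute.

Betting on excess would pick the slower tube. That direction is a fact about lysine, whose mechanism is unrelated: colour develops fastest near 50 mM, and 200 mM trails even 20 mM, probably because the hydrochloride adds salt.

To choose a quench, run 20, 50, 100, 150 and 200 mM, alongside 50 mM plus 150 mM NaCl to test salt's contribution. Read every five minutes for half an hour. Assess final conversion separately at 24 hours, when the high doses converge. If timing is critical, also assay aldehyde directly, since colourless products go unseen.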